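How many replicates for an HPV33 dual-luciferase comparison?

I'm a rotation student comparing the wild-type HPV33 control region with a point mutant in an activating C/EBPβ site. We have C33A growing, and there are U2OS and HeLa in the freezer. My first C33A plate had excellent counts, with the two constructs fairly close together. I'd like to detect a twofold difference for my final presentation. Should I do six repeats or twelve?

Thaw the HeLa first. Similar readings are what I'd predict in C33A, and twelve repeats are unlikely to change that. A site needs both its factor and the right coactivators, and C33A has hardly any BRM or BRG1, the SWI/SNF motors that help C/EBPβ. That link hasn't been proved by putting them back. Still, a mutation that does nothing in C33A can cut activity around fourfold in HeLa. U2OS is less predictable, ranging from a small decrease to fourfold.

Here is the order I'd work in.

1. Check your lines for BRM and BRG1 using a western or public expression data. Blot C/EBPβ too, since a high ratio of activating LAP to inhibitory LIP may help.

2. Put both plasmids into HeLa and C33A on the same days, plus primary keratinocytes if someone can spare them. This is the step that tells you where an effect exists to measure.

3. Bring along a mutant already known to lose activation. People will suggest overexpressing LAP instead, but C33A responds to that anyway, possibly indirectly. Repressor-site mutants can also work there and falsely reassure you.

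4. Try 25, 50, 100 and 200 ng of reporter per well of a 96-well plate, with constant Renilla. Report the area under the normalized curve relative to wild type in the same line.

5. Now work out repeats, line by line. Use n ≈ 8(s/d)² + 2 for 80% power at two-sided 5%. If the pilot standard deviation of your log2 ratios were s = 0.6, detecting twofold (d = 1) would take five independent experiments. For C33A, choose an equivalence range in advance, say 0.8 to 1.25, and see whether the ratio's 90% confidence interval fits inside.

6. If C33A stays flat, confirm by gel shift that binding is lost. Lost binding plus a drop in HeLa means the site is cell-type dependent.

Support is weaker for HPV33 than HPV18, especially in keratinocytes and U2OS, and results differ among labs. Test my prediction before putting it on a slide.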